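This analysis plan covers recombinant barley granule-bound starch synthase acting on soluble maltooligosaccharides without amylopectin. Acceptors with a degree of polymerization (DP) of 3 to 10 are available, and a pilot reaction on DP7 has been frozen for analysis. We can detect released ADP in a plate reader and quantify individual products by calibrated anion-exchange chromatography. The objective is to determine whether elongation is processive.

A quick verdict from the pilot could mistake faster reaction of the products for processivity. Activity roughly triples at DP8. If products react r times faster than the acceptor, a distributive enzyme extends about rx/2 of them again at low conversion x, here around three times the Poisson expectation. An early maltotriose sample could mislead in the opposite direction, because short chains look distributive and collect at DP7 before a tail emerges.

1. We will locate the jump by measuring initial ADP release on every length, with 10 mM acceptor and 1 mM ADP-glucose.

2. Most importantly, we will run an acceptor at or above the jump, provisionally DP8, in parallel with maltotriose. Soluble starch synthase I will be the distributive control.

3. Reactions will contain 5 mM acceptor, 7.5 mM ADP-glucose and 1 mg/mL enzyme. Sampling will span a few percent conversion to donor depletion, allowing roughly an hour for DP8 and six for maltotriose. Later samples will be excluded because ADP can drive the reverse reaction. Growing peaks shorter than the acceptor will flag this.

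4. We will simulate dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c is molar concentration and k is the relative rate measured at subsaturating acceptor. Beyond DP10, k will first be held constant and then varied. Both series will be compared with the simulation at equal glucose incorporation.

5. We will look for a long tail while the acceptor still exceeds its first product. Distributive extension at similar rates gives a traveling bell shape.

6. Because fast distributive extension also creates tails, we will extrapolate the fraction of long-acceptor products with multiple additions to zero conversion. A positive intercept will support processivity, which ADP rates alone cannot establish.

Conclusions will be reported by length. We expect modest processivity at best, with no more than about even odds of continuing per step. Profiles do not directly demonstrate retention, and amylopectin may change the behavior.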